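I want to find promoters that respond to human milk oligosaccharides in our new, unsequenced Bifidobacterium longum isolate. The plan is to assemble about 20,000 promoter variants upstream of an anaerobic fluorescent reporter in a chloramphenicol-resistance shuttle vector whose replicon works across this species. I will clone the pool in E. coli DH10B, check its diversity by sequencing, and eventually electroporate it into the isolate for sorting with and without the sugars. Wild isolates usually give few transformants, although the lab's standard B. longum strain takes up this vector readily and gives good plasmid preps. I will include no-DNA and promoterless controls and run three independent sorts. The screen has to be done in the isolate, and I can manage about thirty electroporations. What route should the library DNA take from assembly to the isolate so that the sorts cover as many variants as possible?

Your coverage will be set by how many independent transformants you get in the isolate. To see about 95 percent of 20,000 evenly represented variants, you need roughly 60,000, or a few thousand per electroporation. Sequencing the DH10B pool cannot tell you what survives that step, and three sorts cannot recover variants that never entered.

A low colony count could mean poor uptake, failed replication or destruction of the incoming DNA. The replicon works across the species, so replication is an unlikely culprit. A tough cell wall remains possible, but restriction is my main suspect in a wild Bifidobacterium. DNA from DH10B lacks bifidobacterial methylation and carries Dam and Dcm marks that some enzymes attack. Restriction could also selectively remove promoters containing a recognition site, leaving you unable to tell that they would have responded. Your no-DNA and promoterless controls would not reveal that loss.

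Would passage through the standard strain protect the pool? Only if it methylates the sites your isolate cuts, and restriction systems vary widely within B. longum. Its ready uptake of the vector says nothing about that match. Mismatched marks could leave those sites exposed while attracting enzymes that cut methylated DNA, so the passage might give fewer transformants than DNA with no marks at all.

The route I would take is assembly, DH10B, an E. coli host lacking both Dam and Dcm, and then the isolate. Move the verified pool into that second host as intact plasmid, aim for several hundred thousand colonies, and prepare DNA straight from the scraped plates to limit skew. This removes the E. coli marks without adding unknown ones, although ordinary restriction may still cost you variants.

Count colonies from three initial pulses before using the rest. If they give well under about 2,000 each, pause and obtain the isolate's methylome so that you can make a matching donor. Once you have enough transformants, sequence them before sorting to establish which promoters got through.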